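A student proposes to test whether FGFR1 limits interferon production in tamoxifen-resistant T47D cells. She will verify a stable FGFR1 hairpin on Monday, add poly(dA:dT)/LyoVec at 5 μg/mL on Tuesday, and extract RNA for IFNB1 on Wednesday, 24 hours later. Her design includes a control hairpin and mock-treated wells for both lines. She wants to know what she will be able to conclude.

1. Why is Monday's verification insufficient?

This stimulation partly restores silenced FGFR1 mRNA in these cells. Control-hairpin levels remain unchanged, so they offer no warning.

2. What should she add?

She should quantify FGFR1 in Wednesday's RNA from all four groups, then compare the knockdown-to-control ratio with and without stimulation. A higher stimulated ratio shows rebound.

3. How would rebound affect her conclusion?

A clear IFNB1 enhancement would still count, since partial recovery need not erase a phenotype. If she finds no difference, she should record the test as inconclusive.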